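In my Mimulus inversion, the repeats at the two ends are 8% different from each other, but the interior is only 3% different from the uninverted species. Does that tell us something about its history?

Yes, it suggests the repeats are older than the inversion, and they may have caused it by recombining with each other. Copies created by the inversion should be roughly as divergent as the interior, or less.

The quickest test is to examine both ends in the uninverted species and an outgroup.

- If both copies are present in opposite orientations, that supports older repeats mediating the inversion.
- If they sit in tandem, the inversion probably broke between them, moving and flipping one.
- If they belong to a transposon family, the 8% may reflect separate insertions of already different copies.
- One copy doesn't exclude an earlier tandem duplication, especially if the repeats are complete genes, so check with a gene tree. Shared intergenic sequence or truncated genes favour duplication accompanying the inversion, with constraint or gene flux keeping interior divergence low.

For dating, recalculate the 3% using synonymous sites near the breakpoints. Use that as a rough upper bound, since it includes ancestral polymorphism, and check it against which species share the inversion.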